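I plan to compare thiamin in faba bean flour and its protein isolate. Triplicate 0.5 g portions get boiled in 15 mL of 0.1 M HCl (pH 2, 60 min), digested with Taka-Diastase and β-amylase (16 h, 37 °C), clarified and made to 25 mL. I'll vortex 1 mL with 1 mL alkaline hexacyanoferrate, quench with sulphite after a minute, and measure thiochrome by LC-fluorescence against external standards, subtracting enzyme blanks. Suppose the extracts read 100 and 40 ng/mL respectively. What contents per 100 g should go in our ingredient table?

I'll start with the arithmetic. Taking 0.5 g to 25 mL gives 50 mL per gram, so 100 and 40 ng/mL correspond to 0.50 and 0.20 mg per 100 g, provided the standards undergo the same derivatisation and dilution. That assumes thiamin becomes thiochrome as efficiently in bean extract as in clean solution.

What else reaches the hexacyanoferrate? Faba beans contain phenolics, along with vicine and convicine, whose hydrolysis products are strong reductants. Clarification leaves soluble compounds in place, and in alkali they can consume oxidant and interfere with thiochrome formation. Each millilitre represents 20 mg of sample, so reactive compounds at roughly 1% would supply around a micromole, against about 0.3 nanomoles of measured thiamin. Since each molecule can consume several equivalents, that could exhaust a dilute reagent and lower the yield with a stronger one. I would expect appreciable suppression, although I can't calculate its size.

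Neither the enzyme blank nor the chromatography corrects for thiochrome that never formed, and triplicates could agree closely while all reading low. I also can't assume the error cancels between ingredients, because protein isolation removes some interferents and carries others along. The isolate may well have lost water-soluble thiamin, but the apparent 60% difference mixes that loss with any difference in yield. For illustration, 50% recovery would put the flour at 1.0 mg per 100 g.

I wouldn't enter 0.50 and 0.20 mg per 100 g yet, as they are probably underestimates. I'd add several levels of thiamin to each extract before oxidation and compare the slopes with the external curve, checking a dilution alongside. If the slopes are lower, I'd quantify by standard addition, or use cation-exchange clean-up and sufficient oxidant to restore the response. After confirming recovery of a spike through the whole extraction, I'd tabulate those values, stating the moisture basis and thiamin form.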